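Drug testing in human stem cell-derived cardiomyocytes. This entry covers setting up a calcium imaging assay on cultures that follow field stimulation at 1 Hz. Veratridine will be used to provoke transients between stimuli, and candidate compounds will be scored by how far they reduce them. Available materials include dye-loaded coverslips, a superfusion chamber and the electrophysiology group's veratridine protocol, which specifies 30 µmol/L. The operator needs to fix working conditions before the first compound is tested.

1. Prepare 20 nmol/L veratridine as a trial dose. In ventricular myocytes from healthy adult male mice paced at 1 Hz, this concentration causes unpaced transients within minutes, and sodium channel blockers reduce them. The same sensitivity is not established for human stem cell-derived cells, which is why steps 2 and 3 come before any compound.

2. Compare vehicle, 20 nmol/L and the planned 30 µmol/L in a few cells on separate coverslips from the same batch. A dose chosen for measuring current under voltage clamp need not suit an intact, beating cell. In the mouse cells, higher doses appear to cause irreversible calcium overload and hypercontracture, so adopting 30 µmol/L unchecked risks damage that no compound could undo.

3. Continue that comparison for the full assay duration, counting unpaced events and cells with extreme, lasting shortening. You need a dose that sustains events above vehicle while cells survive to the last recording. If neither dose does so, adjust and repeat.

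4. On fresh coverslips, select cells with regular transients and no unpaced events, and record a baseline. Activity that is already present cannot be credited to veratridine.

5. Superfuse the chosen veratridine dose, followed by veratridine plus the compound, for more than two minutes each. Recording the same cell throughout lets it serve as its own control.

6. Image at 20 Hz and count peaks that do not coincide with a stimulus in the final 50 seconds of each period. A fixed, late window gives each solution time to act and keeps counts comparable.

7. Withdraw the compound, leave veratridine on, and count again. A return of events supports the conclusion that the compound caused the fall.

8. Write the veratridine dose selected in step 3 on the assay sheet, and use it across the compound series so that every candidate faces the same challenge.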